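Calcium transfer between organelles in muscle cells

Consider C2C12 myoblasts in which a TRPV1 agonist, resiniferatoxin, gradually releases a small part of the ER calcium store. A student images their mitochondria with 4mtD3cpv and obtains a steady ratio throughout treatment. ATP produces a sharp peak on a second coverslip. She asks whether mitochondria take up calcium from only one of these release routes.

The telling detail is the gradual release. Reuptake offsets much of such a leak, so matrix calcium may rise too little for 4mtD3cpv, however well it registers ATP. The student should give up the ratio for the more sensitive mito-R-GECO1, titrate resiniferatoxin up to 10 µM, and compare the fractional change from baseline with vehicle. She must record from the moment of addition, since the rise reverses into a fall by 30 minutes. Evidence across cell types is thin, so she should run both sensors and check matrix pH.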